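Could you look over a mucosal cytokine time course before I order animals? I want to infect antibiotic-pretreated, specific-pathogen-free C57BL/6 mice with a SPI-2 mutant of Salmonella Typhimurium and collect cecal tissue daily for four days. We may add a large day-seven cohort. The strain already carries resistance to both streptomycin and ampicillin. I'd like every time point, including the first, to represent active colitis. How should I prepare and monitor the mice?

Pretreat every cohort with ampicillin, giving 20 mg of the sodium salt in 50 µL sterile water as one oral gavage. Infect 24 hours afterward with 5 × 10^7 CFU by the same route.

The conventional streptomycin dose can leave a SPI-2 mutant abundant in a gut that is hardly inflamed, which would flatten the start of your cytokine curves. Ampicillin raises day-one fecal lipocalin-2 about two orders of magnitude higher, an effect that relies on the resident flora. It also produces more cecal pathology and more stable colonization over your four days.

Assay lipocalin-2 immediately before infection, then pair it with fecal counts on day one, since bacterial load alone does not demonstrate colitis. You should see roughly 10^9 CFU/g and 10,000 ng/g, where anything above 200 ng/g counts as inflamed.

The colitis may or may not last until day seven, so follow a few mice that far first. If their lipocalin-2 stays well above the threshold, add the large late cohort. If it fades, end the series on day four.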